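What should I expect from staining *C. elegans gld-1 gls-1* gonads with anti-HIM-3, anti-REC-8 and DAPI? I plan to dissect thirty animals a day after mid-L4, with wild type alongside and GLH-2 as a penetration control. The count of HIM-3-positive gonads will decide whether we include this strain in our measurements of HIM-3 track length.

**Best answer:** You are reading one protein in animals missing RNA regulators, where a marker can vanish while the event it reports carries on. That happens in this double mutant: cells enter meiosis without detectable HIM-3, for unknown reasons. But it only misleads someone who uses HIM-3 to stand for entry. You want HIM-3 tracks themselves, and a gonad without them is unusable whether or not it has entered meiosis.

Run the stain as planned, with no extra marker. Expect tracks in wild type and none in the mutant, though that rests on one allele combination. If the controls work and the mutant is blank, record "HIM-3 undetectable" and leave the strain out.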